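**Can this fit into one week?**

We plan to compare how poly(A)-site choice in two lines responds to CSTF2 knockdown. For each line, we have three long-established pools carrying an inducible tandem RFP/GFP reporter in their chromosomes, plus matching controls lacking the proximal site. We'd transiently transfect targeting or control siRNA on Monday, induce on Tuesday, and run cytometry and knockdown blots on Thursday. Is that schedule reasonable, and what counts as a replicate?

**Best answer**

A between-line comparison just days after transfection resembles a known trap. Genes supplied outside the genome can make unlike cells appear alike, and transient poly(A) reporters can hide differences that integrated ones reveal. The mechanism is unknown, but the problem concerns a reporter being read from free plasmid.

You have none. Only the siRNA is transient, and all the fluorescence comes from chromosomal copies, so there's nothing to integrate or wait out.

Keep your schedule, which gives the standard 48 hours of induction. Take median log2(RFP/GFP) in RFP-positive cells and subtract the matching no-proximal-site value. Calculate each pool's shift between targeting and control siRNA, then compare the lines using their three pools as replicates.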